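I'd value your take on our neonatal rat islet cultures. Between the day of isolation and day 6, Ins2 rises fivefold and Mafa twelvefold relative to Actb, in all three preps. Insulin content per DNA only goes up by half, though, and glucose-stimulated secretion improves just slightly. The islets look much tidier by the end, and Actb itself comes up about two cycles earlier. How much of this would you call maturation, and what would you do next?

Probably only a modest part. I suspect degraded day 0 RNA, since fresh isolates carry acinar RNases, plus beta cell enrichment as exocrine tissue disappears. At equal input, Actb's fourfold shift fits degradation, which normalising may not correct because transcripts degrade unequally. Content per DNA can also rise through enrichment, leaving the slight secretion gain as your best evidence.

1. Check the existing RNA on a Bioanalyzer, TapeStation or denaturing gel, as Qubit RNA IQ may miss severe degradation. You want similar integrity across days, ideally RIN 7 or more.
2. If day 0 is degraded, use handpicked islets from the earliest day that passes as your baseline. Try around day 3, since overnight rest may not suffice.
3. Measure Cpa1 and Krt19 for exocrine loss, and renormalise to validated references, trying Ppia, Tbp and Hprt1.
4. Stain for MafA within insulin-positive cells at both times, or sort beta cells for qPCR.
5. Compare secretion at 2.8 and 16.7 mM glucose, normalised to content. Lower basal release with more MafA per beta cell would support real maturation.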